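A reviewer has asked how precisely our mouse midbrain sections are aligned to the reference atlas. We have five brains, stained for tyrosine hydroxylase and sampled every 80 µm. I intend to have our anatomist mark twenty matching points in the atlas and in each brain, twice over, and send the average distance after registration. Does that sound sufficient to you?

That average could mostly reflect her error, which can be several times the registration's. Marking twice misses consistent mistakes.

Reslice the atlas to mimic your sections, distort the slices, and save the true section-to-atlas mapping G. Register them with unchanged settings to obtain T, and have her mark the unregistered slices blind.

For landmark a, true slice position s and mark h, report annotator error |G(h) − a|, algorithm error |T(s) − G(s)| and combined error |T(h) − a| separately. Tell the reviewer that simulated algorithm error is optimistic and that your real distances combine both sources.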